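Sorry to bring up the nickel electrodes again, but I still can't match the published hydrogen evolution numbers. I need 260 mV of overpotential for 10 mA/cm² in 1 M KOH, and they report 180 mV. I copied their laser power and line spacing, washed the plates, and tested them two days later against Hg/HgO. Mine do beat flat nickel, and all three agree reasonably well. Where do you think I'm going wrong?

My best bet is that your surface is in a different chemical state from theirs. Laser texturing in air leaves nickel oxidized, and two days of storage adds hydroxide and adsorbed organics that hinder wetting. Three plates that agree and beat flat nickel suggest a systematic difference, so your technique is probably sound.

Before making more, compare your flat nickel with theirs. If it is also about 80 mV worse, look at the measurement first. If it matches, concentrate on the textured surface.

For the surface, test a plate within an hour of lasering. Follow their activation if they give one, or hold at −10 to −50 mA/cm² for about 30 minutes, until the potential settles. You can also try reviving an old plate with 30 seconds in 1 M hydrochloric acid, rinsing well and testing immediately. If water beads on it, prewet with ethanol and rinse.

The next suspect is resistance correction. With 1 cm² and 3 Ω, it accounts for 30 mV, so measure the series resistance by impedance and correct as they did. Check your reference too. Hg/HgO in 1 M KOH needs roughly 0.92 to 0.93 V added to convert to RHE, and you can calibrate it against platinum in hydrogen-saturated electrolyte. Make sure you count area the same way, particularly if they textured both faces, and compare at 1 to 5 mV/s.

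Third, matching power and line spacing doesn't guarantee the same texture. Spot size, scan speed, repetition rate, pulse duration and atmosphere all matter. Compare double layer capacitance with theirs, if reported. At a typical 120 mV per decade, about five times less active area would explain your entire gap. If yours is low, match their fluence and pulses per spot, or try half and a quarter of your scan speed. If your wash included sonication, it may have broken off fine texture while leaving the plates looking intact. That's uncertain for nickel, so check a fresh, gently rinsed plate's capacitance before and after sonicating.

If the gap survives all that, check their counter electrode. Platinum can dissolve and plate onto nickel, flattering the result. Use graphite yourself and report your improvement over flat nickel, because 260 mV is respectable for plain textured nickel.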